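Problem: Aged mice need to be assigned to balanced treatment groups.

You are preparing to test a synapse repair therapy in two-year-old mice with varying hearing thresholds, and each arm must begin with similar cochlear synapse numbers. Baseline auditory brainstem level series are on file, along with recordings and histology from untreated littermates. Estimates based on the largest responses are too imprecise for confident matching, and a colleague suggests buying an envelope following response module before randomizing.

Rebuild the baseline estimates before buying anything. The loudest responses look safest, but for widespread age-related loss, wave 1 at 60 dB SPL tracks synapse numbers better than 80 dB amplitudes or growth slopes, even with unequal hair cell function. Envelope responses do about equally well.

Verify that the 60 dB peaks are measurable, then regress littermate counts on their amplitudes. Confirm the gain on withheld littermates, since strains may differ. Rank the study mice by predicted count and randomize within consecutive blocks, allowing for errors of around two synapses per inner hair cell.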